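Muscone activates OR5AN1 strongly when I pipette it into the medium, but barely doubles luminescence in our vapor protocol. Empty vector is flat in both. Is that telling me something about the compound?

Yes, it most likely reflects muscone's low volatility and tendency to stick to surfaces. Your liquid result shows that the receptor and reporter work, so probably too little is reaching the cells. I'd consider these causes in order:

1. The headspace holds too little muscone. Mineral oil, if you use it, suppresses evaporation further. Spread a few microliters of neat compound on glass in a small sealed chamber and pre-equilibrate for an hour at 37 °C.
2. Plastic is taking up what evaporates. Use a glass chamber, remove unnecessary tubing and put the source close to the wells.
3. Transfer into the medium is too slow. Try 15 to 30 minutes of humidified exposure. Use serum-free buffer, since albumin binds hydrophobic odorants. Start at 50 µL per well in a 96-well plate, because thinning the layer to speed transfer can weaken GloSensor responses, even to hydrophobic odorants. The best volume may differ in your chamber, so check a few on one plate.

The quickest check is to expose cell-free buffer using both your current and the improved setup, then transfer it onto OR5AN1 cells beside a liquid dilution series handled the same way. Weak activity that rises with the new setup supports a delivery limit, although transfer losses make the estimate rough. Read everything at the same temperature, because luminescence is sensitive to it.

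If vapor responses stay small, use liquid dosing for pharmacology. A reproducible doubling is still usable, but it shouldn't be read as low potency relative to more volatile odorants.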